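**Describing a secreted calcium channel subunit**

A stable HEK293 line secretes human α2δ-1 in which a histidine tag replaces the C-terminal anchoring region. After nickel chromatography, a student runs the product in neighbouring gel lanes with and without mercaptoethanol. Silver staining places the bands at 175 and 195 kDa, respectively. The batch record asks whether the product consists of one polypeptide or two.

The gel cannot decide. This kind of construct is probably mostly one chain, yet reduction can lower its apparent size by around 20 kDa, imitating the departure of δ.

Probe both lanes for the C-terminal histidine tag, keeping the 25 kDa region, where free δ runs, on the gel. Then measure intact mass before and after reduction. Retention of both tag and mass identifies the main species as uncleaved, whereas cleaved protein sheds the tag and roughly 11 kDa plus glycans. If the tests disagree, repeat with reduction under denaturing conditions.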